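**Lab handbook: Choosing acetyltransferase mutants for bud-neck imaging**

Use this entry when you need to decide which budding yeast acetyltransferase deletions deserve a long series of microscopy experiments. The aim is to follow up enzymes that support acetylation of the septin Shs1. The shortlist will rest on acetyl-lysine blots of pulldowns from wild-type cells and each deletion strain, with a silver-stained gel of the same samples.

1. **Put GFP on Cdc11 in every background, and leave Shs1 untagged.** This choice matters most. C-terminal GFP or triple-HA on Shs1 greatly weakens its acetyl-lysine signal. If the wild-type reference is already near background, a deletion that lowers acetylation may look no different, and you could discard your best candidate.

2. **Capture Cdc11-GFP on anti-GFP beads.** Native Shs1 comes along in the septin complex.

3. **Wash three times with 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40.** This removes loosely bound proteins.

4. **Run 7.5% gels, including a pulldown from cells lacking Shs1.** The missing band tells you which one to measure.

5. **Divide the Shs1 blot signal by the silver-stained Shs1 signal.** Otherwise, a strain that simply yields less Shs1 could pass for one with less acetylation. The ratio describes the Shs1 bound to Cdc11.

6. **Rank the deletions against wild type.** A lower ratio points to an enzyme that supports the modification, so book microscope time for the strains with the largest reproducible decreases.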